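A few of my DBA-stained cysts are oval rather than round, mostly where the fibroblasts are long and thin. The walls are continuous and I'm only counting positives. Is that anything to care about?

No, that's normal. Cysts tend to conform to the space in their host cell, so long, thin fibroblasts often hold oval ones. A continuous DBA-positive wall is what matters for your count.

Score them just like the round ones, using the same staining threshold across conditions, and carry on. If you later want to compare sizes, trace the area, because a single diameter will misrepresent an oval.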